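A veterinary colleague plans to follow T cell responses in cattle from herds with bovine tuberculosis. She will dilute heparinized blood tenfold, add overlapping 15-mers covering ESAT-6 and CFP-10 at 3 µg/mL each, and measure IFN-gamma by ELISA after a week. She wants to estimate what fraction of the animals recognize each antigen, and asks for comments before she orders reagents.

I would change the antigen order to include recombinant proteins. In healthy people with probable TB exposure, these pools work in overnight ELISpot but usually yield little or no IFN-gamma after a week in tenfold diluted blood. The proteins yield far more and pick up two to three times as many responders. The same gap is unproven in cattle, but it would make her estimate much too low, so protein is the sensible starting point.

She should use each protein at 5 µg/mL in 1 mL cultures. Because endotoxin could account for some of the signal, she also needs an irrelevant protein, prepared identically and with similar endotoxin, and animals from TB-free herds to set the cutoff.

Laboratories get differing results even with human blood. She should therefore first run both formats and the control protein for seven days on a few known reactors and unexposed animals, and confirm the pools overnight. Any response to the control protein or in unexposed cattle must be resolved first. Unless the pools prove themselves at day 7, she should survey the herds with protein.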